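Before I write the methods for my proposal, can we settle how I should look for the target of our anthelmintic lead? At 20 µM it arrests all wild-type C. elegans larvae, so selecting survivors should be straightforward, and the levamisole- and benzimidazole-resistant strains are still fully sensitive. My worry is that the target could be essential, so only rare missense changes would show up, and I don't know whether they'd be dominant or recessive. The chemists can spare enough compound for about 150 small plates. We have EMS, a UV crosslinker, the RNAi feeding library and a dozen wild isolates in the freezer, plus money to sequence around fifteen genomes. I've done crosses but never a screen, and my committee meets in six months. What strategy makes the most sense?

I'd do a large EMS selection on F2 larvae, then sequence independent resistant lines and look for a gene hit repeatedly. EMS makes the missense changes you need, and the F2 captures both dominant and recessive alleles. UV gives fewer useful substitutions, RNAi could miss an essential target, and a dozen isolates sample little variation.

Spend about 15 plates on a pilot to confirm that 20 µM still arrests everything at several thousand L1s per plate. Then treat L4s with 50 mM EMS for four hours at 20°C and split them into 20 independent pools, aiming for 50,000 F1s in total over two rounds. Bleach the gravid F1s and put about 5,000 F2 L1s on each of 100 drug plates with concentrated food. That samples roughly 100,000 mutagenised genomes, enough for a good chance at even a specific EMS-type substitution. Pick animals that grow within a week, keep one line per pool, and freeze them. Save the remaining compound for retests and crosses, using multiwell plates to stretch it.

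Cross each line to wild type to test dominance, and compare dose responses. Common recessive mutants may just affect uptake or drug activation, so use complementation tests to avoid spending all your sequencing on one such gene, and retain extra lines from a pool if they look distinct. Favour strong, rare or dominant resistance. Dye filling with DiI cheaply flags sensory cilia mutants, which can be nonspecifically resistant.

Sequence the parent and about ten mutants at 30x, reserving four genomes for pooled resistant backcross progeny. Clustered missense changes in an essential gene would be your best lead. Recreate one by CRISPR to establish causality, and propose a binding or activity assay to show that it is the direct target.

Allow two months for selection, two for crosses and sequencing, and two for validation. If nothing survives, repeat at the lowest fully arresting dose using ENU, which reaches substitutions that EMS rarely makes, so hold back the second round's plates until you have seen the first.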